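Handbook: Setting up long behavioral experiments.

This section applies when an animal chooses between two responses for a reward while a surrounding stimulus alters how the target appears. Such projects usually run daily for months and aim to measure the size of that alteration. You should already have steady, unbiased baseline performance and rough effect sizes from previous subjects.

1. Mix in neutral trials, because they isolate decision bias.
2. Model each context's psychometric midpoint as its perceptual shift (zero for neutral) plus one shared decision bias, so the two separate.
3. Update every trial from informative priors, since flat ones make estimates lurch.
4. Switch the rewarded response at the estimated perceptual shift. A physical boundary teaches animals to cancel the illusion, whether ambiguous trials pay always, never or randomly.
5. Keep decision bias out of that boundary, so side habits stay costly.
6. Watch for shrinking estimates, because supporting evidence is limited.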